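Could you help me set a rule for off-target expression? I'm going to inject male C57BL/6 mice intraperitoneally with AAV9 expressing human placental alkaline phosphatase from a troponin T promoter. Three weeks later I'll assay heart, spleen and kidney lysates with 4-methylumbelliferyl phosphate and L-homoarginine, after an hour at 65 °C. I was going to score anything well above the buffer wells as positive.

That rule would mislead you in kidney. With your mice and protocol, kidney gives a strong signal without any vector, even after heating and inhibition, and buffer wells cannot reveal it. Add a PBS-injected group and assay its kidneys side by side with the AAV9 kidneys. Before homogenizing, reserve a piece of each for reporter staining or mRNA. If both groups read similarly high and staining is negative, report the signal as background. Score kidney as off-target only if it rises above the PBS kidneys and the reserved tissue also shows reporter.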